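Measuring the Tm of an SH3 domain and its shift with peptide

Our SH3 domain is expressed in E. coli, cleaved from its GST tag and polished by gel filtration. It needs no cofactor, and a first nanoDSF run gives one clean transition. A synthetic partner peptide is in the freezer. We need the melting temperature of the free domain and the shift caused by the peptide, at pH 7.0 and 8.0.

Melting the stock directly gives only an "as purified" value. Ordinary surface residues can carry zinc or other stray metal through chromatography and raise Tm. How often this matters is not established, so test your preparation.

1. Set aside half of each stock as the untreated reference.
2. Wash Chelex with assay buffer until the pH holds, or its alkalinity will alter your samples.
3. Give domain, buffer and peptide separate one-hour treatments at about 50 mg of resin per mL. Include the peptide because it can bring its own metal.
4. Remove the beads, use metal-free tubes to avoid recontamination, and remeasure pH and concentration.
5. Run treated and untreated triplicates, with and without peptide, at one concentration and ramp rate. Cover both pH values, because metal binding by histidine depends on pH.
6. Calculate Tm(untreated) − Tm(treated). A gap well beyond scatter suggests metal. To confirm, 1 mM EDTA should mimic treatment, retreatment should change nothing, and one equivalent of the suspected metal should raise Tm.
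7. Report the treatment, the treated baseline and the peptide shift between treated samples.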